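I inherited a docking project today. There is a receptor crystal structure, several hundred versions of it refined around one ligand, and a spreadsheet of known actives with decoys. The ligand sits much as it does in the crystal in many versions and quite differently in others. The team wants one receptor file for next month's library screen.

My instinct is to sort by RMSD, but what gets screened is the hole left behind. A backward ligand, or one missing its signature contact, might shape an excellent hole. A faithful one might make things worse.

So I need variety, then a test. I'll group the best-scoring 25 or so by interaction fingerprint and take each group's leader, counting loners as groups. Those compete with the original crystal at ranking actives ahead of decoys. I'll hand over the winner after checking it on actives that played no part in choosing it.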